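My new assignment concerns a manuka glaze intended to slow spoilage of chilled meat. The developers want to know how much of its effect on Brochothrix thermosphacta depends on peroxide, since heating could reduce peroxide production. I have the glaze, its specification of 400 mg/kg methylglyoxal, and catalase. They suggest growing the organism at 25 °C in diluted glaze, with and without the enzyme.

Catalase might also relieve methylglyoxal (MGO) inhibition, inflating my peroxide estimate. I'll check in this organism using sugar syrup containing 400 mg/kg MGO, diluted identically, with and without catalase.

Dilute manuka mostly postpones growth, so I'll record 24-hour curves and measure delays to 10% of untreated maximum density against corresponding broth controls. If catalase saves P hours in glaze and R in syrup, peroxide explains roughly P − R to P hours. Unless P clearly exceeds R, its contribution is unproven. This adjustment is unvalidated, so I'll also assay peroxide directly.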